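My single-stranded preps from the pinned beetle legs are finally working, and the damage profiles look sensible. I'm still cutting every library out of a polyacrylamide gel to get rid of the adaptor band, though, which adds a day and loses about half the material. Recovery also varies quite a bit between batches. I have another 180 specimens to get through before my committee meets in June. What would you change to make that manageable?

I'd stop cutting individual libraries and size-select pools after indexing. With unique dual indexes and 12 to 16 libraries per pool, 180 cuts become about a dozen. Losing half matters much less after PCR, because each molecule has many copies.

Group libraries by dimer content, balance them on the molarity of the insert-containing fraction, and keep half of each in reserve. Choose cycle numbers by qPCR, since overamplification creates heteroduplexes that carry dimer through the gel. If you can borrow a Pippin, a 3% cassette should make recovery more consistent. Start collecting about 20 to 25 bp above the dimer.

Before scaling up, spend one week trying your current adaptor amount, a half and a quarter on a good extract, a poor one and a blank, keeping any splint ratio constant. Take the lowest amount that preserves unique yield. Try two rounds of beads at about 1.2× on amplified aliquots too. They may replace the gel if inserts mostly exceed 60 bases, but will cost you shorter ones. Wherever dimers fall below about 5%, ask your facility about skipping selection.

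If your prep uses topoisomerase ligation, also try a first adaptor with a dSpacer (an abasic analogue) near its 5′ end to suppress dimers. Digesting a uracil-containing adaptor with UDG and APE 1 works better at very low input, but also attacks deaminated cytosines and can erase your 3′ damage signal.

Then run eight batches of about 23 specimens, each with a blank and a positive control. Two batches a week makes about a month of preps. Sequence the first pool shallowly before continuing, and reserve individual gels for the few stubborn specimens.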